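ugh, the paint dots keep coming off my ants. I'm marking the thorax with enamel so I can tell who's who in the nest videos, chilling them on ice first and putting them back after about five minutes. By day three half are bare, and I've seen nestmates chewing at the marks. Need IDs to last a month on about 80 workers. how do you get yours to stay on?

Five minutes is probably your problem. Enamel is still soft and smelly then, so nestmates can chew it off. Ants straight off ice also collect condensation, which stops paint bonding. I'd change these things:

- Immobilise them with brief CO2 or hold them in a slit sponge. If you stay with ice, keep them in a dry dish and make sure the thorax is dry.
- Apply a tiny, thin dot of well-stirred paint with a fine pin, avoiding the joints. Blobs give mandibles an edge to grip.
- Keep them separately with damp cotton for one to two hours before returning them.
- Mark the gaster too, with a code that still identifies each ant after losing one dot.

Try it on ten workers, keeping a few isolated for three days. If only the returned ants lose marks, it's grooming, so extend drying to overnight. If the isolated ones do too, it's adhesion, so try fresh enamel or an oil-based paint marker.

Even good marks need some upkeep over a month. Photograph every ant, check twice a week and repaint while she's still identifiable.

If paint still fails, superglue tiny printed tags to the thorax for larger ants, or tie fine coloured wire around the petiole. Wire is fiddly for 80 workers, but it stands up to grooming very well.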